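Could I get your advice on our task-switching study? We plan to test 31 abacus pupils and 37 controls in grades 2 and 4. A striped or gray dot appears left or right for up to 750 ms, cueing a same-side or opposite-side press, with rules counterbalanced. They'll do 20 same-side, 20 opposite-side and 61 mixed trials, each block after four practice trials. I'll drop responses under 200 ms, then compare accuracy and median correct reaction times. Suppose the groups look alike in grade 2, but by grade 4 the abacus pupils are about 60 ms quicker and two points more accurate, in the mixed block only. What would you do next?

My first thought is whether the abacus pupils could just be hastier. Buying 60 ms that way should cost accuracy, yet they are two points more accurate. Even if those two points are noise, there is no sign of the loss a trade-off needs, and a few hasty children would hardly produce this group pattern. I'd set that aside.

If I imagine reaching the wrong conclusion despite matching grade 2 results and matching single-rule blocks, I arrive at the pooling of the mixed trials. That block requires switching, but also keeping two rules ready and reading the dot's pattern on every trial. The single-rule blocks can't separate those demands. If about half the trials are switches, a 60 ms overall gain could be roughly 120 ms on switches alone or 60 ms on everything. Both are plausible and both are real advantages, but only the first is specific to switching.

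I'd also check whether responses are recorded after the dot disappears at 750 ms. If recording stops, slow mixed-block responses would be lost while the easier blocks looked fine. That would tend to shrink the speed difference and turn some of it into an accuracy difference, so it wouldn't overturn the advantage.

I'd read this as better performance under mixed rules, and next split the existing mixed trials into switch and repeat trials. Dropping the first leaves 60, or roughly 30 of each before removing errors and post-error trials. For each child and grade, I'd calculate switch cost (switch minus repeat) and mixing cost (repeat minus single-rule), matched by rule, for both time and accuracy. Then I'd test group by grade on each. A smaller switch cost would support more efficient switching, while equal gains on switch and repeat trials would point to better maintenance or selection of the rules.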